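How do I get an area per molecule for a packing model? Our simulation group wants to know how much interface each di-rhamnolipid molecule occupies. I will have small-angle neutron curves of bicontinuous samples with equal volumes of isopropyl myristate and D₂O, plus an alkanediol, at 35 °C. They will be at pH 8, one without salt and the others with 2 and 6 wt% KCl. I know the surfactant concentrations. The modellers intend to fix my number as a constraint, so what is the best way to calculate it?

Most people would fit the Porod tail, take the interfacial area per volume S/V, and divide by the number of interfacial surfactant molecules per volume. The trouble is that any bias in S/V passes straight into that answer. In these microemulsions, even a good fit gives an S/V roughly 10–50% above what conventional geometry implies for the domain size, together with a roughness t at half or less of typical ethoxylate values. Scattering from the hydrated sugar headgroups could be responsible, although the films might really differ from ethoxylate films.

Here is how I would proceed.

1. Fit each correlation peak separately with the Teubner–Strey model for the period d (twice the domain size) and correlation length ξ. Correct the strongly scattering salt-free sample for multiple scattering, which lowers ξ.

2. Subtract the background and fit I = Kq⁻⁴exp(−q²t²) at high q. Calculate S/V = πφ(1−φ)K/Q, where Q = ∫q²I dq is the invariant and φ is oil volume divided by oil-plus-water volume.

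3. Plot q⁴exp(q²t²)I against q and look for a plateau after the peak. Without salt at pH 8, a broad shoulder replaces the Porod region, and the multiple-scattering correction does not remove it. Give no t, S/V or molecular area for that sample. With KCl, expect just traces of the shoulder at the highest q.

4. For the salted samples, compare S/V with 14φ(1−φ)/d, which is 3.5/d at your composition. An excess larger than your fit and background uncertainty means that they share the discrepancy. This rough estimate borrows its prefactor from ethoxylates, so it cannot supply a corrected area.

5. Label their t and S/V as apparent, and carry that label over to any area per molecule you calculate.

Tell the modellers to leave the molecular area unconstrained, and send them d and ξ as the quantities their structures should reproduce.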